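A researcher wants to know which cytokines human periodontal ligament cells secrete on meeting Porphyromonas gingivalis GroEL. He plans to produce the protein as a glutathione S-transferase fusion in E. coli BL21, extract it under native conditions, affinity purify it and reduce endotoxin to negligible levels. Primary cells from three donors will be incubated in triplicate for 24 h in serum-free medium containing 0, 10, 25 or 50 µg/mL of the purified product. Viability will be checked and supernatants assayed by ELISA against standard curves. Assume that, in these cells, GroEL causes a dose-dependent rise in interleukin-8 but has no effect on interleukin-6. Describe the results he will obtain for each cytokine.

Let's list what reaches the cells: GroEL, its attached GST, and traces from the purification. We are given GroEL's effects, so the question is whether anything else would change them.

Could GST stimulate cytokines itself? It is about 26 kDa of a roughly 85 kDa fusion, so the top dose carries around 15 µg/mL of tag, or 0.6 µM. To alter the pattern, it would have to induce measurable IL-6 at that concentration. GST is generally a quiet carrier in such cultures, and we have no particular reason to expect that here. A GST-only preparation would be a useful control for attribution, but its absence doesn't change our prediction.

What about material from E. coli? Endotoxin is the obvious candidate for raising both cytokines, and it has been reduced to negligible levels. Traces of other bacterial products may remain after affinity purification, but they would need to be active at a small fraction of the protein dose. With serum-free medium also weakening responses to residual endotoxin, a substantial contribution is unlikely.

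So we expect IL-8 to rise above the untreated baseline with increasing dose across 10, 25 and 50 µg/mL, while IL-6 stays at about its untreated level throughout. That IL-6 level will probably be detectable, since these cells secrete some constitutively. The three donors may differ in baseline and in the size of the IL-8 rise, but should show the same overall pattern.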